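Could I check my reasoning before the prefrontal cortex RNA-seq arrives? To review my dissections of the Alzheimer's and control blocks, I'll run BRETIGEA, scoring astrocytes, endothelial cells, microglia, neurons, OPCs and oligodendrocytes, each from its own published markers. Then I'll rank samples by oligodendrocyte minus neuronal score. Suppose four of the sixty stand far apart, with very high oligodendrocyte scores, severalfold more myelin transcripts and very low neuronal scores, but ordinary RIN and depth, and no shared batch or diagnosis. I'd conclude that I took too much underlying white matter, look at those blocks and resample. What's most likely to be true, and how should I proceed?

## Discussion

White matter is rich in oligodendrocytes and poor in neuronal cell bodies, so including more of it would move both scores in the directions described. The question is whether anything else would plausibly produce such a large shift in just four samples.

A scoring artifact is the first possibility. BRETIGEA gives relative scores derived from marker expression, so their difference is a ranking device and cannot be read as a percentage of white matter. That is sufficient for finding outliers, however, and the severalfold increase in myelin transcripts confirms that the direction and size of the signal are present in the expression data themselves.

Degradation or shallow sequencing could distort marker estimates, but ordinary RIN and depth make these unlikely, and the absence of a shared batch argues against a processing effect. Alzheimer's disease can lower neuronal signal and raise the relative glial contribution. Yet that should follow diagnosis and would more naturally emphasize astrocytes and microglia than produce an isolated group with severalfold more myelin RNA. Uneven sampling of deep, more myelinated cortical layers might contribute, although those layers still contain many neurons and would be expected to give a milder shift.

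By contrast, the cortical ribbon is only a few millimeters thick and curves through a block, so an occasional cut can easily capture substantial white matter beneath an apparently gray surface. This explains the magnitude, the reciprocal scores and the scattered occurrence together.

Excess white matter is very likely the correct reading. The sensible course is the one proposed, which is to inspect those four blocks and resample gray matter across the full cortical thickness.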